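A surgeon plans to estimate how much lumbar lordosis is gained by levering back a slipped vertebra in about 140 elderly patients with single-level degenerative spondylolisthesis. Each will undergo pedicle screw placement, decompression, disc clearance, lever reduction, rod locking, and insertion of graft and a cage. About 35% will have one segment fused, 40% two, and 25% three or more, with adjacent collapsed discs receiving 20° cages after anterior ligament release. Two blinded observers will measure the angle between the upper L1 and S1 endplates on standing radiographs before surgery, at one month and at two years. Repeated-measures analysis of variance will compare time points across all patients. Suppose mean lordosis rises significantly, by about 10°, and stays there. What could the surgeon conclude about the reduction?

The L1–S1 angle adds up the wedging of every disc and vertebra between those endplates, so it records any change in that span, whatever caused it. Levering back a slipped vertebra mainly corrects translation at one level. Angle is also gained by restoring disc height with a cage, locking contoured rods and relieving the stenosis that makes patients stoop.

Every patient here receives these steps together. In addition, about 65% have more than one segment fused, with ligament release and 20° cages at collapsed adjacent discs. One such level could add roughly 10° locally, so these cages could explain much of the mean gain. Blinding and repeated-measures analysis establish that the angle changed, but cannot assign the change to one step.

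The surgeon can conclude that the whole operation was followed by about 10° more lordosis, maintained at two years. The reduction's contribution remains unknown. Measuring the slipped segment in single-level fusions would narrow the question, but isolating the reduction requires comparison with otherwise similar fusions performed without it.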